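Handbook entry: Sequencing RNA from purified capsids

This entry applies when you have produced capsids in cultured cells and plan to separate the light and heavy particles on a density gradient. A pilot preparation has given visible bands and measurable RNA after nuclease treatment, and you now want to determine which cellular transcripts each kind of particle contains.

1. Purify equal numbers of capsid-free and producing cells side by side, ideally in triplicate, because cellular RNA can withstand purification and nuclease unaided by capsids.
2. Harvest the capsid-free gradient at every band's position, visible material or not, because background varies with density.
3. Digest and sequence all fractions alike, so that handling creates no differences.
4. Divide each transcript's particle counts per million by its matched control value, because presence alone does not show packaging. Shortlist those enriched at least eightfold with adjusted p below 0.01.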